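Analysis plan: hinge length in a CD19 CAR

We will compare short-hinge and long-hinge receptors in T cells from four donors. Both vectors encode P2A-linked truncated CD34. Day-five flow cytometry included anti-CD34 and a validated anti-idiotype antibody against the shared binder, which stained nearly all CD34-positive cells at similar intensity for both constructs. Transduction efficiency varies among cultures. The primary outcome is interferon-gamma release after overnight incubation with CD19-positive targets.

Cultures will be normalized on their CD34-positive fractions. This practice can mislead when the marker is the only evidence of expression, because one construct may produce CD34 while accumulating very little CAR. An unstainable receptor would therefore require an anti-CD3ζ western blot before normalization. Here, the anti-idiotype stain has already measured the receptor on the cell surface and shown that CD34 tracks it equally well in both arms. No blot is planned.

Within each donor, we will dilute the more highly transduced culture with that donor's untransduced cells. The number to add equals the starting cell count multiplied by (current positive fraction ÷ desired positive fraction − 1). Effector-to-target ratios will be based on CD34-positive counts, giving both arms the same numbers of transduced and total T cells. Controls will include untransduced effectors, effectors alone and CD19-negative targets.

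Technical replicates will be averaged, and log-transformed interferon-gamma concentrations will be compared as donor-matched pairs. We will report the geometric mean ratio and its confidence interval, and interpret a consistent difference as a hinge effect at comparable surface expression.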